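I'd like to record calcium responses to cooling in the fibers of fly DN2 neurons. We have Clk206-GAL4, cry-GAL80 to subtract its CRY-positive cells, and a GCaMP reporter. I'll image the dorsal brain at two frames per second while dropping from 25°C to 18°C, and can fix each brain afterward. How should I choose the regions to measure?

Your choice depends on whether a component meant to be inactive really is. Disabling something often just weakens it, leaving enough to register. A plant receptor redesigned for a synthetic chemical, for example, still responds a little to high doses of its natural hormone, probably through leftover affinity.

For you, the leftover would be GAL4 activity in CRY-positive neurons. Their fibers could contribute a cooling response that you would attribute to DN2s, or dilute a real one.

A cell can express CRY and still escape cry-GAL80. With anatomical reporters, your combination labels s-LNvs and DN1as as well as DN2s, so treat every parent cell type as a possible GCaMP source until you see otherwise. Take a stack after each recording, then stain for the reporter, PER and PDF, and inventory the somata.

Avoid the s-LNv terminals, which lie near the DN2 cell bodies, and the DN1a branches around the calyx and posterior lateral horn. Place your regions on separable remaining fibers, such as the DN2 branch crossing the dorsal midline, and repeat the key recording with a cleaner DN2 driver.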